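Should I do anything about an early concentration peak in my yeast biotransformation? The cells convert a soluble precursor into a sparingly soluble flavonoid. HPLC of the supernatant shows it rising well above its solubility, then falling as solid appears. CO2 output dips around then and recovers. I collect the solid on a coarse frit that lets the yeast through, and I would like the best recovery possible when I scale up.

**Best answer:** Leave the peak alone, let the product nucleate by itself, and filter the broth fresh. Seeding is tempting, but with feruloyltyramine in live E. coli it can remove the peak yet clog the filter, without preventing the respiration dip or raising the titer. That evidence is thin and may not carry over to your flavonoid, so time an unseeded filtration first. Try seeds only if that fails, and judge them against an unseeded control by filtration time and recovery. Lower supersaturation does not guarantee a better cake.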